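Starved Zymomonas bacteria make ATP when pulsed with acid, but a mutant lacking the catalytic part of ATP synthase gives a flat trace. That seems to credit the synthase with everything. However, the mutant also makes ATP poorly from glucose, which needs no synthase. Nobody knows why.

The protein TDP43 stops forming droplets and splices RNA badly when its disordered segments lose all their aromatic residues. Droplets seem essential, until a narrower change, to phenylalanines alone, prevents them and largely spares splicing. The broad change also removes tryptophans that splicing needs.

In each case, a negative result includes damage that nobody intended.

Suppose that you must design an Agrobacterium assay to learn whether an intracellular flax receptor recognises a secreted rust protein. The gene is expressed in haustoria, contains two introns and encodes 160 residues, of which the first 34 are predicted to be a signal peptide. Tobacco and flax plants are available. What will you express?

Deleting the signal peptide to keep the protein inside the cell is another supposedly selective change, so match the parts.

| Change | Intended loss | Extra loss |
|---|---|---|
| Synthase deletion | One ATP source | Other ATP production |
| Aromatic replacement | Droplets | Splicing support |
| Removing 34 residues | Secretion | Possibly stability or recognition |

The expected error is a false negative, in which a damaged construct is read as an unrecognised protein.

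Two facts must be learned separately, and they rest on few effectors. A cut at an unusually distant predicted site can silence a protein that is strongly recognised with four more residues or its entire signal peptide. Also, the smallest change isn't always best, since another effector fails when left whole.

Therefore obtain the full spliced sequence, and build proteins starting at residues 1, 21, 26, 31 and 35, supplying start codons. Add any site proposed by a second predictor. Compare them in the same vector, with and without the receptor, alongside a known recognised pair, and retest negatives in resistant and susceptible flax.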